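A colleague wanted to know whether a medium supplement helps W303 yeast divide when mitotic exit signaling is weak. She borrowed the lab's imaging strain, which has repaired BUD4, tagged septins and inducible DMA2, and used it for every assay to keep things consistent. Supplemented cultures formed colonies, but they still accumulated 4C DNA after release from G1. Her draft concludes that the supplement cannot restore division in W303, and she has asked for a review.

That conclusion covers only repaired cells, because repairing BUD4 can itself limit rescue. Under excess Dma2, hyperactive Tem1 restores septin clearance and proliferation with either allele, but restores division by cytometry only with W303's native truncation. Whether a supplement behaves similarly needs testing. She should run control and DMA2-overexpressing cells, with and without supplement, carrying each allele. After confirming the untreated defect in both backgrounds, she should score septin clearance, myosin ring constriction, return of the 1C peak and growth separately, then report which steps recover with which allele.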